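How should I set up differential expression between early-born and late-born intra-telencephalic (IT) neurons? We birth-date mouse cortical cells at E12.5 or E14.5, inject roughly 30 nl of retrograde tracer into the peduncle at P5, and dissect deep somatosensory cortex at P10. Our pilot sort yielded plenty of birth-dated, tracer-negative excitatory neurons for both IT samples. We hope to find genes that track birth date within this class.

Change the sort before sequencing, or your birth date genes may really reflect cell class. Small peduncle injections mostly label E13.5-born neurons. The E12.5 cells they miss also lack callosal labeling and may be a TLE4-positive layer 6 population, which you can check by staining. Instead, saturate the corpus callosum with fluorescent cholera toxin B at P5, while transient IT axons remain. At P10, verify filling in a reserved slice and sort tracer-positive, birth-dated cells from the other hemisphere. Expect very few from E12.5, so consider comparing E13.5 with E14.5.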